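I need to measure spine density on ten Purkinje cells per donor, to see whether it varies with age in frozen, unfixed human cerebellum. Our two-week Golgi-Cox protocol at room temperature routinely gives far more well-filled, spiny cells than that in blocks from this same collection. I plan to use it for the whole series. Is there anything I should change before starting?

No change is needed. Warm impregnation causes trouble in such tissue when it leaves you short of neurons or visible spines. A month on the bench shows about a quarter as many cells as a month in ice water, which is why people facing that shortage should stain cold. Your protocol already supplies more well-filled, spiny cells than you need from these very blocks. Switching would add about two weeks and could shorten the visible dendrites. Run the whole series with your usual two weeks at room temperature.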